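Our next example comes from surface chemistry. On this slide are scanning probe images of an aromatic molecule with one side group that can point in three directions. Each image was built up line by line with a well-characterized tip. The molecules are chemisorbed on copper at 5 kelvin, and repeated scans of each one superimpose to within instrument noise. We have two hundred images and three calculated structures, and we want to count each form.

Can we simply compare these with static simulated images? That gets us into trouble when a molecule moves between scan lines, because the fit then chases a ragged outline and neglects the side group. But remember that these molecules are bound to cold copper, and their repeated scans coincide. Every line sees the same pose, so we have no motion to model.

We therefore use ordinary template matching. Simulate each structure with the known tip, search over position and rotation, and keep the highest correlation. Inspect the residuals around the side group, then tally the three forms.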